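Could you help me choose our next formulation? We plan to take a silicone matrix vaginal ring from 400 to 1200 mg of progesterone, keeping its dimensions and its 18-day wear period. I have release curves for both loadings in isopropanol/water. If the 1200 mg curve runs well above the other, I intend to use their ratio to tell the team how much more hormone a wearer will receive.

That ratio will overstate the gain. In same-size silicone rings worn about 18 days, progesterone release barely changes between 375 and 1500 mg, although it roughly triples in isopropanol/water.

First have a few rings of each loading worn equally long, staying far from depletion. Assay the leftover drug and subtract it from the loading. Compare the high-to-low ratio of released amounts with your solvent ratio, and scale only if they match. If the worn ratio is near 1, predict exposure by slowing each laboratory curve to match its own worn rings, and stay with 400 mg.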